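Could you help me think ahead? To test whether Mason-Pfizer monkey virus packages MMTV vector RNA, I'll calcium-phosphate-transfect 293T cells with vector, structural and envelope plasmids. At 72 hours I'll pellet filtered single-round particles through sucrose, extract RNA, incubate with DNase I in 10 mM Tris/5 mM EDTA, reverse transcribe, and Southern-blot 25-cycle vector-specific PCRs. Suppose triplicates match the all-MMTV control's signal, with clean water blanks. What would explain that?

Your PCR cannot distinguish vector cDNA from vector plasmid, so the result depends on removing the DNA. Calcium phosphate transfection leaves micrograms of plasmid in the culture, and some, carried on fine precipitate or debris, can pass the filter, pellet through sucrose and survive RNA extraction. One picogram is roughly 100,000 copies, ample for 25 cycles followed by a Southern blot.

DNase would normally deal with this, but DNase I needs magnesium or manganese, helped by calcium. Your buffer supplies none, and 5 mM EDTA will chelate any traces, leaving the enzyme essentially inactive. Both preparations receive the same vector plasmid, so carryover could give matching, reproducible bands. Water blanks would stay clean because the DNA arrives with the samples.

The likeliest explanation is therefore surviving plasmid, and the match would not establish cross-packaging, although real packaging could lie underneath. Digest in Tris with about 2.5 mM MgCl₂ and 0.5 mM CaCl₂, adding EDTA only afterwards. Run every sample without reverse transcriptase, and include a transfection lacking the structural plasmid. A signal that requires both reverse transcription and Mason-Pfizer structural proteins would support packaging, and you can then compare it with MMTV using a dilution series or qPCR.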